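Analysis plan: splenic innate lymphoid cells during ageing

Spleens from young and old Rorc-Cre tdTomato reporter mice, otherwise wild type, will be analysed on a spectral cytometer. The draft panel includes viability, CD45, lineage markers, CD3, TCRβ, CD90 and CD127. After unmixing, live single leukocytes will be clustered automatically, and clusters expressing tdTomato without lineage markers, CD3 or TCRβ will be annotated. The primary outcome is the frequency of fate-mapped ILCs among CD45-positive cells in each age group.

CD5 will be added on its own fluorophore, and CD5-positive events will be removed before any cluster is labelled as ILCs. The far more numerous αβ T cells also express tdTomato and can downregulate CD3 and TCRβ together, while remaining high for CD5. Neither unmixing nor clustering can recover a receptor that has left the surface, and CD90 and CD127 are shared. T cells could therefore form roughly 40–80% of the candidate population.

We will display CD5 on the candidate events and set its threshold from a fluorescence-minus-one control and the T cells in the same spleen. For each mouse, we will record the positive fraction, f, and calculate corrected frequency = apparent frequency × (1 − f). Age groups will be compared on corrected values, and the CD5 plots will accompany the results.

Because evidence for the size of this error is limited, no outside value of f will be used. Both CD5 fractions will be sorted for Trac and Trdc quantitative PCR against αβ T, γδ T and non-T-cell controls.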